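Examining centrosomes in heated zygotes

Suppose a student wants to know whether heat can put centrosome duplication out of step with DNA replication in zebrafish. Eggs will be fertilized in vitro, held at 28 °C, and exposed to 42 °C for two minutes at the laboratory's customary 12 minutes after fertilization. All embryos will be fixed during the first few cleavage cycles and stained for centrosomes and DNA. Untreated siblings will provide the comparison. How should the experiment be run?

The design should be judged against its endpoint. When heat is used to obtain healthy, genome-doubled embryos, the starting minute matters considerably. Among embryos selected for a stall followed by regular cleavage, normal development is more common after a shock at 18 minutes than at 12. Anyone rearing such embryos should compare times in split clutches, since a better return per egg remains unproven.

Here every embryo is fixed during early cleavage, and the only question is whether the two duplication cycles come apart. Heat uncouples them at 12, 18 and 24 minutes alike. Later survival never enters the measurement, so the customary time serves perfectly well.

1. Fertilize a clutch in vitro and record when water is added. A common starting point allows embryos to be compared at equal ages.
2. Divide it into treated and control portions, both at 28 °C. Using siblings keeps differences in egg quality out of the comparison.
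3. At 12 minutes, move the treated portion to 42 °C for two minutes, then return it. Move the controls between two 28 °C baths to match the handling.
4. Fix samples from both portions at short, matched intervals. A series is needed because a single image cannot distinguish a brief delay from a missed duplication. Take embryos without regard to appearance, as abnormal divisions are part of the response.
5. Stain with a centrosome marker, such as an antibody to gamma-tubulin, and a DNA dye. Image through the full depth of each cell so that no centrosome is overlooked.
6. With sample identities concealed, record centrosome number, spindle form and DNA signal. Repeat with several clutches.

In controls, centrosomes and DNA should double in step. Continued DNA replication without the matching increase in functional centrosomes indicates uncoupling. Run the experiment at 12 minutes as planned, and draw the conclusion from that comparison.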